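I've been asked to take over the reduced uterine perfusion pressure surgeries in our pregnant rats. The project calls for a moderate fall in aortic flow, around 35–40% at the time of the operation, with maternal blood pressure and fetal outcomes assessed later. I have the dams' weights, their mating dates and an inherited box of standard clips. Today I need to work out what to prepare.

I must first calibrate the gap against measured flow, starting around 0.43 mm. Our standard 0.20–0.23 mm clips would nearly shut the aorta: even the widest costs about 85% of flow at placement, despite the model's 40% reputation.

Since 0.43 mm is only an older estimate, I'll put a transit-time probe downstream in pilot dams, keep anesthesia even, and log ten minutes before clipping and five after. I'll compute 100 × (1 − after/before) for each, then nudge the gap wider if the drop exceeds my target or narrower if it falls short.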